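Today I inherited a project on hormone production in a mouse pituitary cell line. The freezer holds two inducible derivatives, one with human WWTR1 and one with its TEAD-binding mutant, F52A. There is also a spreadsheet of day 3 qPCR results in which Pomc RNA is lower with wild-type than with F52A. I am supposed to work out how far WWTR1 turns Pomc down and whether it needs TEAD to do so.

I must first make an inducible GFP line in the same backbone, so that each construct has a neutral reference. The spreadsheet only gives me the distance between two proteins that could both be active. F52A keeps its other binding surfaces, and in virus-positive Merkel cell carcinoma it can push T antigen up while wild-type pushes it down. If Pomc behaves similarly, part of my apparent repression is really a rise in the mutant. I cannot assume that carries over to pituitary cells, especially if they already express YAP1, so I will measure it.

Each line needs induced and uninduced wells, giving L = log2(induced/uninduced). I will then calculate W = L(wild-type) − L(GFP) and M = L(F52A) − L(GFP). My tests will be two-sided, with replicate numbers chosen from a pilot.

If W is negative and M is zero or positive, I have support for TEAD dependence. If both fall similarly, I should suspect a TEAD-independent effect or overexpression stress. I will also check that only wild-type induces Ccn1. The size of the decrease comes from W alone.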